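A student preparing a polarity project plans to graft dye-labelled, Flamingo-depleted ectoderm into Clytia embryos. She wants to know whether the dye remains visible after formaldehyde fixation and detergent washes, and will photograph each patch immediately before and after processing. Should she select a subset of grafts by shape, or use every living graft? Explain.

Model answer: Inserted material can have effects of its own, which are then mistaken for those of its contents. Empty lipid delivery disks, for example, can increase blood progenitor numbers by an unknown route. Similarly, a protruding Clytia graft ringed by elongated cells can act as an aboral pole without a knockdown. Polarity studies therefore need integration scored in three dimensions, to separate this from the one-sided reversal caused by Flamingo loss.

That error requires an inference from cell orientation, and she is making none. Some grafts may well turn their neighbours, but the direction in which those cells point cannot determine whether formaldehyde retains a dye. Each patch also provides its own reference. She should use every living graft.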